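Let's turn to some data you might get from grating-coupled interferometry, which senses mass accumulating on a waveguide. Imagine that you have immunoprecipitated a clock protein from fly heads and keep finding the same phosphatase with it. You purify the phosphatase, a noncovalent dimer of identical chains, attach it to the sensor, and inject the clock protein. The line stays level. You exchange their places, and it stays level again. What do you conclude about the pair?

You can conclude only that the dimer shows no binding. Picture two hands clasped together. You cannot touch either palm, no matter which of you walks toward the other. In the fly extract, some hands may have been open.

So let's open them on the sensor. Use gentle amine coupling and little phosphatase, so that each pair is usually held by one wrist. Give it 30–60 seconds of 10 mM glycine at pH 3, edging toward pH 2 if required, and go back to buffer.

How do you know it worked? You are measuring mass, so half the immobilized signal should disappear. For a tetramer, a quarter would remain. Please remember this checkpoint, because without it another level line leaves the question open.

Now titrate the clock protein again, from 0.05 to 25 µM. If nothing binds, let the hit go. If binding grows with dose, keep it, provided that unrelated proteins don't stick and your bait ignores an unrelated acid-treated protein.

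The evidence behind this idea is narrow, and a positive proves neither native folding nor function in the fly. You can check it independently by asking whether an interface peptide binds your bait.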